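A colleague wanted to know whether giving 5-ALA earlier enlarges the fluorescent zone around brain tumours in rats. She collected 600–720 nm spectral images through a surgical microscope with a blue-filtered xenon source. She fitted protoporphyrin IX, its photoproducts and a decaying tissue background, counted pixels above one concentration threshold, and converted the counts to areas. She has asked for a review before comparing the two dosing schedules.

The comparison should wait, because these areas depend on the faintest pixels, where the background model matters most. A filtered xenon source can leak enough light to make the reflected background rise with wavelength. Her decaying curve cannot follow that rise, so it probably underestimates weak protoporphyrin and trims the zone's edge. If glare differs between groups, the error could imitate a dosing effect.

She should replace the curve with b₀ + b₁(λ − 660)/60, allowing both coefficients either sign while keeping the fluorophores nonnegative. Residuals from normal brain and shiny spots will show whether anything more elaborate is needed. The underestimation is expected rather than established, so she should add known signals to her blank spectra and compare recovery under both models.

The single threshold should also go. She should obtain each pixel's standard error from s²(AᵀA)⁻¹, using its residual variance and the design matrix, and count amplitudes exceeding their 99.99% confidence half-width. Blood can worsen detection limits more than tenfold, so she should check that both groups had similar sensitivity before interpreting the recalculated areas.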